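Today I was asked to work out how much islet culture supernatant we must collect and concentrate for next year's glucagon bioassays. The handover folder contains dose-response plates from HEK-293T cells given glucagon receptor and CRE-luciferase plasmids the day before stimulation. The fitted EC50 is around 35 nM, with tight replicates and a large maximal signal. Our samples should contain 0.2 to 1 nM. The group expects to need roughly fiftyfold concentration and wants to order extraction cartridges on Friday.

Ordinarily I would divide the assay's working concentration by the sample concentration, but that treats a transient EC50 as a fixed property of the sensor. Co-transfected cells can look over a hundred times less sensitive than cells with an integrated receptor. Uneven plasmid uptake is the likely reason, so I cannot count on adjusting DNA doses to cure it. We might need neither cartridges nor a signal amplifier.

I need a curve from a selected pool before I calculate any volumes.

First, I will move the constitutive receptor cassette into a selectable Sleeping Beauty transposon, and the reporter into another with a different marker. Integrating the receptor is the priority.

Next, I will give 600,000 cells 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine for 16 hours. Selection takes about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin for those markers. An untransfected well must die.

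Then I will apply vehicle and 1 pM to 10 µM glucagon in triplicate for about 24 hours. Freshly co-transfected and receptor-free cells will run alongside with the same reporter, medium and timing.

I will fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with concentration c and Hill slope h, check both plateaus, and compare log EC50 over independent runs.

The purchase depends on whether 0.2 to 1 nM gives graded readings above the vehicle mean plus three standard deviations. If it does in islet medium, we can skip concentration. For a year's work I will also sort single cells, screen a few dozen clones, and check the chosen line with an antagonist and across passages. Only a remaining shortfall would justify concentration or amplification.

I cannot simply divide 35 nM by a hundred, because the effect has not been established across receptors. I will ask to postpone Friday's order.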